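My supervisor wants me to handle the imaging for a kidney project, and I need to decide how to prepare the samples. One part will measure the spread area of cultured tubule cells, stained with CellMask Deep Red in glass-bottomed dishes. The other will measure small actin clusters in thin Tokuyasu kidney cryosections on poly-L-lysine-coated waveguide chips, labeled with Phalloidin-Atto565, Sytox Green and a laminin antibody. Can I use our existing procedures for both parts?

Seeing CellMask and phalloidin in one project gives me a moment's pause. If both are applied to cryosections on these chips, the actin channel can fill with bright spots on the surface, and I could end up measuring those as clusters. In that case I would remove the membrane dye or test the combination first.

When I sort the reagents by sample, though, the concern disappears. The CellMask goes only into the dishes of cultured cells. The sections get phalloidin, a nuclear stain and an antibody, which can work cleanly together. Without membrane dye, phalloidin does not produce those spots.

What the sections need is therefore routine. I will rinse away the cryoprotectant with three 10-minute changes of PBS at 37 °C and do the laminin labeling with our normal antibody controls. Phalloidin follows at 1:100 in PBS for 15 minutes, then Sytox Green at 1:500 for 10, with two 5-minute PBS washes after each. I will keep both existing procedures and measure the clusters as usual.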